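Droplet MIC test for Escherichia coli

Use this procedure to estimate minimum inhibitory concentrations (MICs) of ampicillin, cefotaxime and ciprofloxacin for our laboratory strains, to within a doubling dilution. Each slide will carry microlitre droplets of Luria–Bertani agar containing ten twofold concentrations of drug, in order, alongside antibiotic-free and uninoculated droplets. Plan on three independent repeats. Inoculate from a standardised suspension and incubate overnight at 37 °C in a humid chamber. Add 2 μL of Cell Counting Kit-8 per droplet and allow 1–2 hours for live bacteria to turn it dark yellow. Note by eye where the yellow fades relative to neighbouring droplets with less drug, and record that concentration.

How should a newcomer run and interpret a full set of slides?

The yellow colour is formazan, produced when bacterial metabolism reduces the kit's tetrazolium. After overnight incubation, an uninhibited droplet holds orders of magnitude more active cells than an inhibited one. An ineffective drug would leave the whole row dark, whereas a failed inoculum or reagent would leave even the drug-free droplets pale.

Reading by eye could misplace the boundary, but the error would have to span two droplets to exceed the stated tolerance. These drugs usually take susceptible E. coli from heavy growth to almost none within one or two doublings. An intermediate droplet might shift the call by one step, so image analysis is unlikely to change the result materially.

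Colour can also arise without growth. The agar is straw yellow, and all three drugs can produce filaments that metabolise without dividing. After a night at inhibitory concentrations, however, those cells are largely lysed or far outnumbered by the cells in a grown droplet. They should add at most a faint tint to the background seen in uninoculated droplets.

The procedure can therefore be run as written. The newcomer should label each series, inoculate equal volumes of the standardised suspension, keep the chamber humid, and add reagent to every droplet, including controls. All slides should be read against white at the same time within the 1–2 hour window, provided drug-free droplets are dark and uninoculated ones pale. The MIC is the lowest concentration at which the colour has clearly faded and stays pale at all higher concentrations, with a slightly weakened yellow still counting as growth. An entirely dark row is reported as above the highest concentration, and an entirely pale row as at or below the lowest. Rows with failed controls, dried droplets or skipped concentrations should be repeated. The three repeats should agree within one doubling, and their median is reported.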